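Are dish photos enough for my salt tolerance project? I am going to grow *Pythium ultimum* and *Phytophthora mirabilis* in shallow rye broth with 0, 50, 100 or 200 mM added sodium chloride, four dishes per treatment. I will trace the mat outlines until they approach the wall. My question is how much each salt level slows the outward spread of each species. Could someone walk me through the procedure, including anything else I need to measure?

Photos are enough, because outward spread is the very thing you are asking about.

You would need more if you were collecting these mats as well-fed tissue for a comparison of metabolism or gene expression. In shallow rye broth, both species use about half the free amino acids by the time they cover a fifth of the surface, and almost all by four-fifths, without ceasing to grow. People making those comparisons should harvest early and test the broth in every dish. Your result makes no claim about how well fed the tissue is, so the ordinary procedure applies.

1. Make all four treatments from one batch of broth, and put equal volumes into identical dishes.
2. Cut equal plugs from the growing edge of each stock colony, and place one in the center of each dish.
3. Incubate everything at one temperature, with positions randomized. Move dishes gently so that the mats do not fold or drift.
4. Photograph from directly above with a ruler in the frame. *Py. ultimum* is fast, so image it every few hours. Once or twice a day should suit *Ph. mirabilis*.
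5. Trace each outline and convert its area A to an equivalent radius, using r = √(A/π).
6. Plot radius against time for each dish. Fit the straight portion, leaving out the initial lag and any images in which the mat touches the wall. The slope is that dish's expansion rate.
7. Calculate percentage slowing as 100 × (1 − mean rate with salt / mean rate without added salt). Use each species' own control, so that their different baseline speeds are accounted for.
8. Estimate uncertainty with dishes as the replicates, since repeated photos of one dish are not independent.

Run it as you planned, and present percentage slowing against salt concentration for the two species.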